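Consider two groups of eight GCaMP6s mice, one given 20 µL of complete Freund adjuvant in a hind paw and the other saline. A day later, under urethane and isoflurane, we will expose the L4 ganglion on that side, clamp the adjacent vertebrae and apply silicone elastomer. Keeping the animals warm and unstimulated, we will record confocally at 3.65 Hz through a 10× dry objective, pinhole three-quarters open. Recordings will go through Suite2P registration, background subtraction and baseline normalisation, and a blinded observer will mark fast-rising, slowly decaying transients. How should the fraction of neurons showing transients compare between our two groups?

Let's start in the paw. A day after adjuvant, inflammation is well established, and some sensitised nociceptors fire without applied stimulation. Their spikes travel to the lumbar ganglia, including L4, invade the cell bodies and admit calcium. Anaesthesia may dampen this, but peripheral firing and conduction largely persist. Many L4 neurons supply tissue outside the paw, so we expect only a minority to be recruited.

Next, calcium becomes fluorescence. GCaMP6s transients last a second or more and we sample every 0.27 seconds, so bursts should span several frames. What gets left behind? We may miss weak single spikes, and steady firing can merge into a plateau that baseline normalisation hides. To erase the difference, though, inflammation would have to recruit almost exclusively those patterns, or push as many cells into plateaus as it newly activates. Inflammatory nociceptor firing is commonly slow and irregular or bursty, so we should undercount while preserving the direction.

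Then the light reaches the detector, and here breathing or pulse could move cells through focus and imitate activity. We have clamped the vertebrae and stabilised the ganglion with elastomer, while the low-power objective and fairly open pinhole give a thick optical section that tolerates small axial shifts. Registration handles lateral movement, and background subtraction reduces shared stray light. Remaining motion tends to be rhythmic or simultaneous across neighbours, without the fast rise and slow decay our observer requires. It would have to create convincing events in many cells to swamp the comparison, which is unlikely with this preparation.

We should therefore see a higher fraction of neurons with transients in the adjuvant group, although still a minority of those imaged. Saline mice should show a lower, nonzero fraction from normal ongoing activity, injection and surgery. We can reasonably read the excess as inflammation-driven spontaneous activity.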